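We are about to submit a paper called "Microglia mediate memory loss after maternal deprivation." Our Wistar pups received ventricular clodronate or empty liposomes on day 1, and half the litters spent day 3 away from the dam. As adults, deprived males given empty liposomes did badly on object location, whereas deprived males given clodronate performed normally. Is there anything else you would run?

Yes, because your title requires a deficit from deprivation alone. Empty liposomes can change neonatal microglia, so your rescue may involve deprivation plus a second insult. Evidence for that interaction is sparse, so test it.

Repeat both liposome treatments alongside saline and uninjected males, deprived and undeprived. Calculate deprived minus undeprived scores per treatment, then contrast those effects with confidence intervals. Comparable losses in all three controls, lessened by clodronate, would support your title. Until then, limit the claim to liposome-treated males and say the loss may require the vehicle or procedure.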